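A newborn mouse drinks milk and eats no chow. When a drug that activates a lineage label is supplied only in its mother's food, too few of the pup's cells are marked, probably because milk carries too little. The lineage's contribution is therefore underestimated.

In mouse interneurons, one Cre driver switches on a reporter and is also meant to delete a receptor gene. For reasons unknown, many labelled cells keep their receptor currents. Averaging over all of them understates what losing the receptor does.

Both designs treat giving a treatment as proof that it took effect throughout a population.

**Exercise**

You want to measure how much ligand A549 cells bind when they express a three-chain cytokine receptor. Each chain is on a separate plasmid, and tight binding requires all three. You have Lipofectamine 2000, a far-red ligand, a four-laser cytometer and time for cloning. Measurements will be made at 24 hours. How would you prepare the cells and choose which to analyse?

**Solution**

Three deliveries must succeed in each analysed cell. Adding the mixture no more establishes this than feeding the mother establishes labelling, and a single marker would resemble the Cre reporter, shining in cells where the job is unfinished. Cells missing a chain would lower mean binding and make the receptor look poor.

The pups can be helped by better dosing, but extra DNA does not rescue co-expression. Lipofection already supplies thousands of copies per cell, and still only about half of expressers detectably express all three plasmids. The reason is unknown, so, as with the interneurons, classify cells individually.

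Clone a different reporter into each plasmid, leaving far-red free, then premix and lipofect. Prepare single transfections for compensation and three controls that each lack one plasmid for thresholds. Measure ligand on triple-positive live singlets, and report the any-positive and all-positive fractions separately.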